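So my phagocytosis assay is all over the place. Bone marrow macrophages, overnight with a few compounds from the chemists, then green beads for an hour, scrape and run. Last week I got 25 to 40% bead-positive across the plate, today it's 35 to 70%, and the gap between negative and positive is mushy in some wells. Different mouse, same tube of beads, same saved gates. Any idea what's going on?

My best bet is inconsistent bead dosing, plus beads stuck to the outside of cells. A different mouse could shift the whole plate, but wouldn't readily explain mushiness in only some wells. I'd consider these in order.

1. Beads settle and clump, and washing leaves variable numbers behind. Vortex and briefly sonicate the stock, make one mix at about five to ten beads per cell, and remix as you dispense. Spin them on at 300 g for a minute or two, then finish with three cold washes. Controls kept on ice or given about 10 µM cytochalasin D show how much is surface binding.
2. Scraping damages cells unevenly, and dead cells and debris blur the gap. Use non-tissue-culture-treated plates, lift with cold PBS containing 5 mM EDTA, and gate live, single, F4/80-positive cells.
3. Some compounds may be fluorescent or toxic, pushing the negative peak into your saved gate. Run each without beads at every dose you use. If the green background rises, set each dose's gate on its own no-bead cells, or switch to far-red beads if the peaks overlap.
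4. Macrophage preparations differ in maturity, appetite and autofluorescence. Use the same differentiation day, usually day seven, the same M-CSF and serum lots, and equal replated cell numbers. Express results relative to each mouse's vehicle wells, across at least three mice.

The quickest way to separate these is to map the mushy wells in the files you already have, and overlay the vehicle wells from both days. Mushiness that follows a compound suggests fluorescence or toxicity, extra debris suggests scraping, and a trend in pipetting order suggests beads or timing. If the negative peak has moved everywhere, check the cytometer settings and reset the gate using each preparation's no-bead cells. Plot green against time too, since a partial clog can smear individual wells.

Next time, scatter triplicates across the plate and avoid the outer wells. If it's still messy, try pHrodo particles, which brighten in acidic phagosomes, or image the cells in the plate and skip lifting altogether.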